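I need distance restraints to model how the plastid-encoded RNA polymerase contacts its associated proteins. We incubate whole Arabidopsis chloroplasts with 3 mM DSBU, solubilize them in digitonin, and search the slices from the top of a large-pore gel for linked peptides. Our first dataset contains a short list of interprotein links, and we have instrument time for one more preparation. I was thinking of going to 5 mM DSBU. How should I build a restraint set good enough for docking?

Switch the extraction to 1% SDS, and lower DSBU to about 1 mM. Your restraints are probably limited by how much material dissolves. More cross-linker makes chloroplasts still less soluble in digitonin, so expect an almost blank lane at 5 mM. Dodecyl maltoside is a poor rescue for anything over 2 MDa. Covalently joined subunits, however, can stay together in SDS.

Give the detergent 20 minutes at room temperature, pellet the debris for two minutes at 20,000 × g, and load 20 µg chlorophyll equivalents per lane. Drop Coomassie entirely and run with 0.1% SDS in the cathode buffer. Add a sample without cross-linker as a control.

Locate the polymerase by its comigrating subunits, since it may appear far above its usual position near 1 MDa. Take confident interprotein links from those slices as restraints, but never use missing links or apparent mass to constrain the model. Experience with this preparation is limited, and it does not guarantee native geometry, so check links within known structures for plausible distances before docking.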